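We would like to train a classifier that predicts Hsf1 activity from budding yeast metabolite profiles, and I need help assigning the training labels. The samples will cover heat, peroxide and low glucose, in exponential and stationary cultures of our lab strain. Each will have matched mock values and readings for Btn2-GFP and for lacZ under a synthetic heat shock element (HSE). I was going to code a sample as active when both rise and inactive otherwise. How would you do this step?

Protein reporters that agree about heat need not agree about other stresses. In BY4741, peroxide can induce HSE-lacZ in exponential cells while Btn2-GFP hardly changes. On thinner evidence, starvation can do the reverse, especially in stationary phase. If your strain behaves similarly, your rule would teach the classifier that both stresses are inactive simply because one assay stayed flat. Results are mixed across laboratories, so calibrate on your own strain.

1. For each stress and phase, read both reporters in three wild-type cultures, with two doses, early and late samples, mock and heat. Include cultures at A600 0.2–0.8, since stationary cells can lose heat and peroxide responses.
2. Keep your rule wherever both reporters detect the stress at the same dose, time and phase.
3. Where just one responds, code its positives as candidates. Where neither does, examine target mRNA before coding a negative.
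4. As a first test of the candidates, measure target mRNA and mutate the responding promoter's HSEs. A response unchanged by mutation should not be labeled as Hsf1 activity.

Hold unresolved candidates out of training until those tests are done.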